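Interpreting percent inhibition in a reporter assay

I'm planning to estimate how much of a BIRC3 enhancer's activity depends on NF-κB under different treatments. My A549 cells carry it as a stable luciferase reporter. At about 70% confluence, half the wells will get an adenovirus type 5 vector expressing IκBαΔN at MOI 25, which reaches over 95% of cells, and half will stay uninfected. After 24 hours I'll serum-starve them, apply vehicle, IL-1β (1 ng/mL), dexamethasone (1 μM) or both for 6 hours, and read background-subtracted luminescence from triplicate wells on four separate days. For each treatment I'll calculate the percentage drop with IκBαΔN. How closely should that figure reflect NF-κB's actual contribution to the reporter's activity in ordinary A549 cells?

Let's write the figure as one minus infected over uninfected signal, and ask what moves it besides NF-κB blockade.

First, we have added a virus as well as an inhibitor. Adenoviral vectors can activate NF-κB, but IκBαΔN blocks that in the infected wells, and our denominator comes from ordinary cells. What remains is any general effect on luciferase output or survival. With a replication-defective vector at MOI 25 and only six hours of IL-1β, we would expect that to be modest. Suppose it lowers output by 15%. A true 90% drop then reads as 91.5%, although a true zero reads as 15%. So it matters only when we interpret small drops.

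Next, some cells escape infection. If fewer than 5% respond normally, a true 90% dependence reads as roughly 86% at worst, provided the block is strong in the rest. Luciferase made before the block contributes little, because its half-life is a few hours and we wait more than a day.

Finally, NF-κB and the glucocorticoid receptor may cooperate. With both treatments, our drop includes any activity needing both factors. That is real NF-κB dependence, but we cannot assign only the remainder to the receptor.

We should therefore expect the figure to reflect NF-κB dependence well, roughly within five to ten percentage points for the large drops likely with IL-1β. Drops of 10 to 20% with vehicle or dexamethasone would need a matched empty-vector comparison before we attributed them to NF-κB.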